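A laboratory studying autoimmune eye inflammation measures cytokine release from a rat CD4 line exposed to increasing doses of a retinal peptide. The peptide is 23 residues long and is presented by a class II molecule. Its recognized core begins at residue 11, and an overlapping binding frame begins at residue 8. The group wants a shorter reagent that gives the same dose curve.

Response depends on how many complexes display the recognized core. The groove is open-ended, so residues beyond the canonical P-2 contact may stabilize those complexes. Trimming therefore trades possible relief from competition against flank support, which can be worth severalfold and which glycines only partly restore. Hence start at 11 − 4 = 7, retaining native residues, including residue 8. Stabilization is inferred and the evidence is narrow, so titrate starts at 7, 8 and 9 against the parent, changing nothing else. Cut further only if EC50 and maximum repeatedly hold.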